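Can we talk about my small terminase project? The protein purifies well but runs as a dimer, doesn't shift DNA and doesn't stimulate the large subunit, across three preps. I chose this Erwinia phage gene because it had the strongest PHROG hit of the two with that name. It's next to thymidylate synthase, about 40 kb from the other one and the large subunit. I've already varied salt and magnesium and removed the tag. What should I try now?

I'd switch to the other gene, because you've probably purified something that isn't the small terminase. The real one usually lies just upstream of the large subunit and typically forms rings of roughly eight to twelve subunits. A dimer encoded beside thymidylate synthase, with neither expected activity, fits a nucleotide metabolism or other early protein better. A strong PHROG hit shows that a protein belongs to a family, but the family's name can still be wrong.

Check whether your hit is phrog_800. The September 2021 release calls it "terminase small subunit", but in Kuttervirus phages it is probably a deoxynucleoside kinase, helping to supply DNA building blocks. That is inferred from structure matches and neighbouring genes, so the activity would need an assay.

Before ordering primers, spend an afternoon running both sequences through HHpred against pdb70, then predicting their structures and searching with Foldseek. Look for HHpred hits above 80% probability with E-values below 1e-3. Check how much of each protein the hits cover, and which gene stays beside the large subunit in related phages. A helix-turn-helix domain followed by oligomerisation helices would support the neighbour. If your current protein matches a kinase over most of its length, reannotate it as a putative kinase, recording the old label, release and evidence.

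Clone the neighbour with a cleavable tag, checking its start codon first, and try expression overnight at 18 °C. Measure its size by SEC-MALS or mass photometry if you can. Then titrate it into the large subunit's ATPase assay, from equimolar to about a twentyfold monomer excess, with each protein alone and your current protein as controls. If it's insoluble, coexpress it with the large subunit, which also lets you test for copurification.

For gel shifts, try about 0.1 to 20 µM protein with a few hundred base pairs at a time across the gene and its upstream region, where packaging sites often lie. Genuine small subunits can bind DNA weakly and can inhibit the nuclease, so ATPase stimulation is the better first test.

If the second candidate also does nothing, suspect the large subunit prep and check its basal ATPase and nuclease activities. The fallback is to pull down tagged large subunit from infected cells and identify its partners by mass spectrometry. I wouldn't make a fourth prep of the original unless that evidence points back to it.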